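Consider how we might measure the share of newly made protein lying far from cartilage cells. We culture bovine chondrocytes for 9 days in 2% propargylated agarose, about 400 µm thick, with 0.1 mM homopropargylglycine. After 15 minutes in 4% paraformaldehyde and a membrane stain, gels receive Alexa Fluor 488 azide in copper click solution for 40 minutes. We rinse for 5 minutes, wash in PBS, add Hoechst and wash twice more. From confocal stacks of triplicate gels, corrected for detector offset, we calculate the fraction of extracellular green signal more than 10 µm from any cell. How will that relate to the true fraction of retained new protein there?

We must ask what else could bind the azide. Slight sticking to cells or matrix might be tolerable, but propargylated agarose carries terminal alkynes, the same group that we are detecting in homopropargylglycine. Copper will therefore couple dye to the scaffold, beyond the reach of washing or offset correction. Even 1% substitution of its disaccharides gives roughly 0.6 mM alkyne throughout the gel. New protein should concentrate around cells, whereas scaffold signal fills the large volume beyond 10 µm. We would need plain agarose, with an analog-free control, to measure the protein. As designed, our fraction will greatly overestimate the true one, tending towards the share of gel volume lying that far from cells.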